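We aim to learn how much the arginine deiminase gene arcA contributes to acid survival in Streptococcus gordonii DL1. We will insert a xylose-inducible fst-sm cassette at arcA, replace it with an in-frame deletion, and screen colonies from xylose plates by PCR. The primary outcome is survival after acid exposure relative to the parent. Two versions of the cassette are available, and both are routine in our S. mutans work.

Choose the XylR(A7T) version, IFDC4. Success in S. mutans cannot guide this choice: at spxB in DL1, A7T reduces colony counts about a thousandfold, whereas XylR(A7S) gives essentially no selection.

We will sequence the entire inserted cassette. Because arcA is a new site for it, we will plate several independent clones with and without 1% xylose, beside the parent and a working strain. Replacement requires normal uninduced growth and a drop of roughly a thousandfold or more. If no clone qualifies, we will rebuild independently, then change variant or selection method.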